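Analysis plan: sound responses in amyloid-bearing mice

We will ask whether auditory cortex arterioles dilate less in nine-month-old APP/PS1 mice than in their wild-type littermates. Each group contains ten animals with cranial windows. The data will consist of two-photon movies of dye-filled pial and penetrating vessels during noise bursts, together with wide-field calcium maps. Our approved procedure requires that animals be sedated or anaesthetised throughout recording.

Both genotypes will be induced briefly and maintained on about 1% isoflurane, with no chlorprothixene at any stage. That sedative can all but erase arteriolar dilation despite nearly normal wide-field calcium maps. With wild-type vessels barely moving, a real deficit could vanish. Light isoflurane delays the response but keeps or increases its size, whereas concentrations over about 1.5% reportedly reduce it.

Once resting diameter is steady, we will present 2-second, 80 dB white noise bursts and sample vessels matched for calibre and depth. Anaesthetised pilot recordings will fix the peak window and trial interval. The outcome, taken from trial averages, is 100 × (peak diameter − baseline diameter) / baseline diameter. Baseline diameter, onset and time to peak will accompany it.

These drug effects rest on sparse evidence and vary among laboratories. We will therefore pilot both genotypes and proceed only if wild-type dilation stands clearly above silent-trial variation. Our conclusions will apply to anaesthetised animals, since isoflurane itself alters neurovascular coupling.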